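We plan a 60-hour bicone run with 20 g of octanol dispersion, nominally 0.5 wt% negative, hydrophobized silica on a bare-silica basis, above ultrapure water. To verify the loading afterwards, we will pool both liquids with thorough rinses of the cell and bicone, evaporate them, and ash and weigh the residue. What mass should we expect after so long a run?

The usual worry is that buffer salts will add to the ash, but you are using ultrapure water.

Your arrangement does resemble one in which adjacent material is mistaken for part of a structure, as when a microscope assigns a protein to the membrane pit next door. Silica can settle from octanol onto an interface that repels it, probably as dissolved water destabilizes it, and a bicone then reports the sediment as a stiffening film.

That may well happen in your cell. To mislead you, however, it needs a conclusion that depends on where the particles are. You are pooling everything, so suspended, adsorbed and settled silica all reach the same crucible, and moving it among them cannot change the sum.

Expect about 100 mg if the nominal loading is right. Ash to constant mass in a tared crucible and compare directly with that figure.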